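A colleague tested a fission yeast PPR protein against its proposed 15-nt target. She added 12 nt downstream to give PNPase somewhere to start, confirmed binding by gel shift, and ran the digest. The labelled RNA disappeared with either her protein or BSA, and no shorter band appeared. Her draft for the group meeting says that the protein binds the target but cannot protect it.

That conclusion is premature. Once started on those extra nucleotides, PNPase may have stripped off the protein and digested the target. She should repeat the assay with an RNA whose 3′ hydroxyl lies 0–1 nt beyond the target. The readout is then intact RNA relative to protein without enzyme, with BSA and a nonbinding RNA as negative controls. Even partial survival is informative. Locating the boundary is a separate job for Dis3 and a flanked substrate. Not every laboratory sees this tail effect, so she should rerun her original RNA alongside.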